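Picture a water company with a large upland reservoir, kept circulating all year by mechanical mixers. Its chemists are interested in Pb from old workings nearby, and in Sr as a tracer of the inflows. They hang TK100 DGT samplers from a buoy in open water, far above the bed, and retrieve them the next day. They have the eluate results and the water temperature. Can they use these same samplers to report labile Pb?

Go ahead and report Pb from those samplers in the normal way. Add the binding layer volume to the eluate volume, multiply by the eluate concentration, and divide by the Pb recovery for that resin and fraction. You now have the mass captured. Multiply it by the diffusion layer thickness, then divide by the product of window area, time and the diffusion coefficient at the water's temperature. That is your time-averaged labile concentration.

Now, why might a soil chemist hesitate? Whenever TK100 takes up cations, it hands back protons. In a still soil paste, those protons are thought to knock Pb off nearby particles, so the device collects metal that it has itself set free. Apparent resupply can come out something like three to ten times too high, and for that job you would reach for Chelex.

But remember where our buoy is. The samplers are surrounded by an enormous, stirred body of water, well clear of the sediment. The little acid they release disperses, and the chemists have no reason to switch resins.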